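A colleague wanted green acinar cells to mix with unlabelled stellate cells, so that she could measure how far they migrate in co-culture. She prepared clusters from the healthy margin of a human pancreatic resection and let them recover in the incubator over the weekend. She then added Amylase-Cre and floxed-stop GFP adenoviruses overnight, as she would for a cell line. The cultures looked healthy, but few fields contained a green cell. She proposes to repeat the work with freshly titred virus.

**Review**

The temperature and timing need attention before the stocks do. Cre is made only while the amylase promoter is active, and human acinar cells rapidly lose that activity at 37°C as they take on ductal features. The recovery weekend used up much of the opportunity, and the warm exposure used up more. The repeat should begin on isolation day, with a full night in virus at 4°C. Chilled cells keep their identity yet remain open to adenoviral transduction.

She should rinse the undissociated clusters twice with PBS, letting them sink for five minutes each time, and take them up in chilled, serum-free Advanced RPMI containing antibiotics. Each vector goes in at 100 infectious units per cell, so its volume is 100 times the cell count divided by its infectious titre. The suspension then stays refrigerated until morning, as three hours is not dependable.

Next she should wash out unbound virus, add roughly 10 mL of medium with 5% fetal bovine serum for every 100 µL of settled cells, and plate at 37°C. Medium is replaced on alternate days, and green cells are counted against nuclei after about five warm days. Almost no GFP is made before rewarming.

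If surgery falls at an awkward time, the clusters can wait refrigerated in serum-containing medium. She can hope to label a fifth to a quarter after a week, against nearer three in ten when fresh. Storage beyond ten days brings necrosis.

These expectations have little evidence behind them and may not hold for resection tissue. She should divide one specimen between cold and warm overnight exposure, with constitutive GFP virus to test delivery and reporter alone to reveal leakage. She should also confirm early, before adding stellate cells, that the label is confined to acinar cells, because the drift towards a ductal state resumes on warming.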